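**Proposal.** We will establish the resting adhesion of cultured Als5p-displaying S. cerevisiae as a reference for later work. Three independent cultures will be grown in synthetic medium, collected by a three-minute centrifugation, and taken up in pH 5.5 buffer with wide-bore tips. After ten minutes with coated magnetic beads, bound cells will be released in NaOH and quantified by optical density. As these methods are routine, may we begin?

**Review.** The proposal treats the passage from flask to assay as if the cells could not sense it. Yet cells respond rapidly to what we do to them, and the response is easily mistaken for their inherent character. Primary blood vessel cells seem naturally poor at expressing plasmids, for example, probably because the delivered DNA itself provokes a defence that suppresses expression.

Here the provocation is mechanical. Als5p binds more avidly after experiencing force, which is thought to gather it into patches, and collection supplies force whatever tips are used. The "resting" reference would be too high, and later activating treatments would appear weaker than they are.

A single pelleting, even with careful resuspension, can increase initial adhesion roughly 1.7-fold. Please revise before starting. Buffer the growth medium so that it also serves for the assay: 50 mM MOPS at pH 5.5 works, although MES buffers better there. Swirl the culture and slowly transfer 1 mL directly to each tube. Keep the ten-minute limit, since the assay's own shaking eventually activates cells. Any exchange that you retain should first be run with the culture's own medium and shown to give the same binding as cells that were never pelleted.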